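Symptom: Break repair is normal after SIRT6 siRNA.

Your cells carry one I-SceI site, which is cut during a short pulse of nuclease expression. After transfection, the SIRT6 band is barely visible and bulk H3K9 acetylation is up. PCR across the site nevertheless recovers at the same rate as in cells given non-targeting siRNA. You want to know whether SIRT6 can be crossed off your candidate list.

One break may need so few SIRT6 molecules that a heavily depleted cell can still supply them. Neither blot shows what reached your site.

Remedy: Run chromatin immunoprecipitation (ChIP) for SIRT6, H3K9ac, total H3 and IgG before induction, at its end and throughout repair. Include late samples, since recruitment may only be delayed. Choose times from identically transfected non-targeting cells, and use the same antibodies in both groups. Take western and repair samples from each harvest, and confirm comparable cutting.

Amplify beside the cut, so broken molecules count, and at a distant locus. Convert to percent input and subtract IgG. Wherever the control clearly exceeds background, divide knockdown by control to obtain residual occupancy. Compare with uncut cells to identify recruitment, and normalize H3K9ac to H3.

Interpretation: Cross SIRT6 off only if it stays near background and local acetylation stays high while repair proceeds normally. If it still arrives, or you have not looked, record that repair was unchanged at the depletion achieved and the requirement is unresolved. Retest with a knockout or degron, repeating the ChIP.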